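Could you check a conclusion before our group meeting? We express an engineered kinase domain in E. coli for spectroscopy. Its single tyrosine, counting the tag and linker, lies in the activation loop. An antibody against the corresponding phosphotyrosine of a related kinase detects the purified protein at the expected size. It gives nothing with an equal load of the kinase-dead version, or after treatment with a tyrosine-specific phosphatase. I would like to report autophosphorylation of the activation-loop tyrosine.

Go ahead and report it. Comparing active and dead kinase leaves the residue uncertain when the protein has several tyrosines, because the dead version loses phosphate from all of them and the antibody might have been binding any one. That is when you need a phenylalanine substitution at the target. Your construct has just one tyrosine, so no competing site exists, and the phosphatase result ties the band to phosphotyrosine. Show the blot with its loading control, name the antibody and mention the single tyrosine in the legend.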